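A molecule can be plentiful and functional, yet seem inactive because it is in the wrong part of the cell.

This may explain why the gene-editing enzyme MAD7 performs badly in the yeast Komagataella phaffii when given Cas9's usual nuclear entry signal. One of the yeast's own signals generally improves editing, although better delivery has not been demonstrated.

It probably also explains why the channel CALHM6 appears silent in a brief ATP release assay on macrophages that make it abundantly. The channel seems to wait indoors until immune stimulation calls it to the cell surface.

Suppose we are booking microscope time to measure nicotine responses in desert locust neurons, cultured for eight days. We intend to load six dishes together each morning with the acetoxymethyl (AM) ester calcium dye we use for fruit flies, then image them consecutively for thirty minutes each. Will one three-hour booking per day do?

The queue assumes that a reporter holds its position for hours in unfamiliar cells. As the enzyme needs the nucleus and the channel needs the surface, the dye needs the cytosol, though its difficulty is staying there. Cultured neurons of the related migratory locust rapidly compartmentalise and eject several common AM dyes. If desert locust cells do likewise, they will look insensitive, especially in the last dishes.

That suspicion warrants a pilot before booking. Try Cal-520 AM first, since it works in migratory locust neurons, at 8 µM for 90 minutes at 30 °C. Inspect for bright specks and for fading in unilluminated fields. Challenge separate dishes with the ionophore calcimycin, at 5 µM, immediately and after three hours. Well-retained dye should respond strongly both times. If only the early dishes do, stagger the loading.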